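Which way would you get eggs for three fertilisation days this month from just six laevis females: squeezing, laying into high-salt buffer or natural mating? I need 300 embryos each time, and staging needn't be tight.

I'd use natural mating, with two pairs for each day. You don't need synchronous embryos, one good pair usually gives well over 300, and the males can be used again. The second pair covers a failure, and each female is induced only once before her rest of about three months.

Choose males with dark nuptial pads. Prime the females with about 50 units of hCG three to five days ahead. The evening before you want embryos, give each female about 500 units and each male 200 to 300 into the dorsal lymph sac, or whatever your approved protocol specifies. Leave each pair somewhere dark and quiet at 18 to 20 °C, in a securely lidded tank with about 10 cm of frog water. A mesh false floor keeps them off the eggs.

Collect in the morning and again every couple of hours. Dejelly in 2% cysteine at about pH 8 if you need to, rinse well, and keep about 400 normally developing embryos in 0.1x MMR, at 50 to 100 per dish. Splitting them between 16 and 22 °C spreads out the stages and gives you more time to work.

Squeezing with in vitro fertilisation is better if you'll be injecting at one or two cells, need embryos at a set hour or have unproven males. It normally costs a male, although testes keep for about a week at 4 °C. Laying into high-salt buffer, usually 1x MMR, suits large collections with little handling, but you still need testes and must remove the buffer before fertilising, so it gains you little here.

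Check the pairs first thing, and have a spare male or frozen sperm available. If the females are laying but there's no clasping or cleavage, squeeze them gently and fertilise in vitro that morning, which will usually save the day. If you do lose a day, and your ethical approval allows it, you can induce those females once more seven days later, before their rest. Expect about as many eggs, though a smaller proportion may cleave.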